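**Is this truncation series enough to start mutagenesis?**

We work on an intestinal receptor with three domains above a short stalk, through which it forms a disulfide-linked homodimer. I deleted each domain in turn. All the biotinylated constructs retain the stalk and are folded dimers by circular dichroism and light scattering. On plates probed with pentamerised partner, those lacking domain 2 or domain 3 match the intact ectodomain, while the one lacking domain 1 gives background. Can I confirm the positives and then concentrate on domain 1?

Yes, that is the sensible reading. Plate negatives deserve particular suspicion when a homodimeric receptor has been cut into isolated domains that may no longer pair. Such a fragment can look inactive as bait and as prey, yet bind with roughly normal affinity by surface plasmon resonance (SPR). In that situation, you would put every negative fragment on a chip before building anything else.

Your constructs all keep the native stalk, and you have shown that they are folded dimers. The negative one has therefore not lost its pairing. The pattern is also consistent, since everything containing domain 1 binds, and either of the other domains can go without loss of signal.

Carry on with ordinary confirmation. Capture the two positive constructs and the intact ectodomain in equal molar amounts for SPR, with a tag-only reference. Inject freshly gel-filtered monomeric partner and compare KD values and dissociation rates. If they agree, start mutating exposed residues in domain 1, keeping the stalk in place and checking that the mutants still fold.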